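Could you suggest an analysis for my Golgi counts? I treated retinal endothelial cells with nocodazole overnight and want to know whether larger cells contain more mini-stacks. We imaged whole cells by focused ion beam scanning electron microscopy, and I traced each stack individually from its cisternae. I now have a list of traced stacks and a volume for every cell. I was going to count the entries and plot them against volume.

Go ahead and count the entries. Undercounting becomes a concern when fluorescent puncta stand in for mini-stacks, because nocodazole can leave pairs that look like one spot. How often this happens differs between reports, and you can check it in your volumes. Since you traced every stack from its cisternae, both members of any pair already have their own entries, and no length-based correction is needed. Plot stack number against cell volume, with one point per cell, and report the slope with its confidence interval, accounting for culture batch.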